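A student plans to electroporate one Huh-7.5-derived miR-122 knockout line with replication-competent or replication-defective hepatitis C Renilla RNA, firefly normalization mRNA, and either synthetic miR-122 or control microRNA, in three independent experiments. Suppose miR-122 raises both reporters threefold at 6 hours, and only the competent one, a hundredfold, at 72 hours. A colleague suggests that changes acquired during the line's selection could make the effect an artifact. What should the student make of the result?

Could something acquired during selection produce this difference? The line may well carry other changes, but both arms get the same cells, so those changes are shared and only the added microRNA differs. They might alter permissiveness, perhaps severalfold as a rough guess, and hence the size of the rescue. To explain it away, they would have to create a hundredfold response specific to miR-122, whose binding to the HCV 5′ end already explains that response.

Next I check what runs out. Nonreplicating RNA decays over hours, so by 72 hours the defective reporter is probably near background, and its flat response says little. Firefly will have faded too, so I would normalize delivery using its 6-hour reading. Argonaute-loaded microRNA lasts roughly days, long enough for this experiment. Setting threefold early against a hundredfold late leaves roughly thirtyfold emerging during replication, although a modest stability advantage could compound over successive rounds, and a control near background would make the ratio imprecise.

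I would accept the result as a real rescue. miR-122 increases early expression independently of replication, through translation, RNA stability or both, and strongly promotes replication-dependent accumulation. A second clone would test how general the magnitude is, but the conclusion in this line does not need one.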